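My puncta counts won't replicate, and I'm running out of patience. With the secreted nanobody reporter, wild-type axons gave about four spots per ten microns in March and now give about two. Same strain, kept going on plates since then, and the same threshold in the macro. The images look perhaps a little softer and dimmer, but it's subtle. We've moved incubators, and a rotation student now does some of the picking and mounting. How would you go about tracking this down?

My best bet is that dimmer, softer images are dropping spots below your fixed threshold, with mounting as the first suspect. A subtle loss can easily halve the count when many puncta sit near the cutoff.

Start by rerunning a few March files through today's macro. If they no longer give four, a software setting has changed. Otherwise, compare raw spot intensity, width and background, and count some old and new images blind by eye. If the missing spots are visible but faint, you have a detection problem, with these causes in order of likelihood.

- Mounting may have changed. Axons on the far side of the worm look dim and soft, as do those under excess liquid. Standardize orientation, pad thickness, anesthetic and time on the slide, and use #1.5 coverslips. Check that you both pick the same stage, ideally L4s imaged 24 hours later.
- The microscope may have drifted. Clean the objective, check the oil and any correction collar, and compare acquisition metadata with March. Beads and a power reading will reveal blur or lost illumination.
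- The reporter may have faded over months of passaging, particularly if it's a multicopy array. Thaw an early stock and allow about three well-fed generations before comparing. Dimmer coelomocytes at the same settings would support reduced nanobody supply, provided the microscope checks out.
- The new incubator may run at a different temperature, changing expression and developmental age. Leave a logger beside the plates for a couple of days.

Thaw today, and meanwhile have you and the student each mount ten worms from one plate and image them blind in one session. A difference between you points to handling. If both are low and the microscope is fine, compare thawed and current worms at a verified temperature. If the spots are truly gone and nanobody supply is normal, consider reduced uptake, since many puncta may be internalized nanobody, and check whether a direct tag on the receptor still shows normal surface levels.

Avoid lowering the threshold just to recover four. Once the cause is fixed, consider detection relative to local background, and reanalyze both datasets that way.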